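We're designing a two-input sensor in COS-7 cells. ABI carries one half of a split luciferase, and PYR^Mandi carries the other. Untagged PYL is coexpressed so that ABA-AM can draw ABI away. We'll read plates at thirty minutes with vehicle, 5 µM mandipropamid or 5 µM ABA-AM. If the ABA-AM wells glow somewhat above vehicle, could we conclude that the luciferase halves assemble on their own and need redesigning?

You would be treating the output of a nominally inactive state as fixed background. Often it is leftover activity, which grows with whatever drives the system. Bacterial T7 promoters illustrate this: even saturated with repressor, they express more when given more polymerase, so no single background value describes them.

Your inactive state is PYR^Mandi without mandipropamid, and the drive is ABA-AM, which supplies the ligand of the receptor it was engineered from. Luciferase can make a few complexes conspicuous. You could end up rebuilding a reporter that was faithfully reporting binding, particularly as spontaneous assembly should also occur with vehicle.

At 5 µM, ABA-AM brings PYR^Mandi and ABI together weakly, probably because the engineering spared some affinity. Coexpressed PYL doesn't prevent this. The cross-talk is one-way, with no detectable activation of PYL by mandipropamid.

Before recloning, run an ABA-AM series from 5 µM down through 200 nM, where off-target binding is below 10%. Include wells with PYR^Mandi deleted from its luciferase fragment. If the receptor is responsible, the extra light should fade as the dose falls and be absent from those wells. Use the lowest dose that still engages PYL adequately.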